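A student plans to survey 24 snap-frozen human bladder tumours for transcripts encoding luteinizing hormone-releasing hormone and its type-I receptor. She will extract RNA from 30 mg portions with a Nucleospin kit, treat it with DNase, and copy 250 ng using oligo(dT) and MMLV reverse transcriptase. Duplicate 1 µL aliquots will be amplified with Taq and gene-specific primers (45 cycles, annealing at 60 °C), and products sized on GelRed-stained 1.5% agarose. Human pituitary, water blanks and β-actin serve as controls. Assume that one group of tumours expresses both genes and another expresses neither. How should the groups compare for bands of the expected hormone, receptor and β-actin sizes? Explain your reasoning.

A band of the expected size requires a template carrying both primer sites at the right spacing. The hormone, receptor and β-actin messages are all polyadenylated, so oligo(dT) will prime them, and snap-frozen tissue should provide sufficiently intact RNA. Forty-five cycles is enough to reveal scarce transcripts, but it also makes unwanted templates worth considering.

Genomic DNA is one candidate, since every tumour carries both genes. To mislead, it must survive column purification and DNase, and also give a product of the same size as the cDNA. Assuming a 20 µL reverse transcription, each PCR receives about 12.5 ng of RNA equivalent. Residual DNA at an illustrative 0.01% would be roughly 1 pg, less than one haploid genome. That could give an occasional band with primers inside one exon, but is unlikely to turn a whole group reproducibly positive. Both genes contain introns, so primers in separate exons would remove even this ambiguity. A reaction without reverse transcriptase would test it directly, which water blanks cannot do.

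Non-specific amplification is the other candidate. Late cycles can produce primer dimers or faint stray products, but with gene-specific primers annealing at 60 °C, these are unlikely to match the pituitary band in both duplicates, let alone for both targets. Neither risk is likely to erase the difference between groups.

The expressing tumours should therefore show bands at the expected hormone and receptor sizes, while the non-expressing tumours should show neither. Both groups should give strong β-actin bands, probably of similar intensity because that reaction will have reached its plateau. Pituitary should provide the positive reference bands, and water should give no specific product. The comparison shows presence or absence of transcripts, and band brightness should not be read as expression level.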